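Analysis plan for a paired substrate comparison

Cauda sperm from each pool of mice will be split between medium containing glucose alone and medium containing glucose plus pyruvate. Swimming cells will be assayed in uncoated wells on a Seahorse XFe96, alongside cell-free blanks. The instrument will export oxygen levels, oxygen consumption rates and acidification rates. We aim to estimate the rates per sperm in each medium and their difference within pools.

Every rate will be normalized to the sperm inside the measuring chamber:

Rate per sperm = blank-corrected rate / (post-run sperm per µl × chamber volume in µl).

Concentrations will come from a 10 µl sample of each freshly mixed well. We will confirm the XFe96 chamber volume with the manufacturer. On the XFp it is 2 µl of a 200 µl well, so using whole-well counts would shrink both the rates and their absolute differences about 100-fold.

Because most suspended cells lie outside the chamber, loads intended for attached sperm give too little signal. We will aim initially for 80,000 sperm in the chamber, equivalent to eight million per XFp well. That loading has not been validated on our instrument, so a titration will precede the comparison.

Mixing is expected to reoxygenate the wells despite their density. Wells will qualify for analysis only if raw oxygen recovers every cycle and basal rates remain steady. Visible settling will be flagged because it biases per-sperm values upward. We will omit two initial cycles, average the next four and calculate paired differences, treating each pool as one replicate.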